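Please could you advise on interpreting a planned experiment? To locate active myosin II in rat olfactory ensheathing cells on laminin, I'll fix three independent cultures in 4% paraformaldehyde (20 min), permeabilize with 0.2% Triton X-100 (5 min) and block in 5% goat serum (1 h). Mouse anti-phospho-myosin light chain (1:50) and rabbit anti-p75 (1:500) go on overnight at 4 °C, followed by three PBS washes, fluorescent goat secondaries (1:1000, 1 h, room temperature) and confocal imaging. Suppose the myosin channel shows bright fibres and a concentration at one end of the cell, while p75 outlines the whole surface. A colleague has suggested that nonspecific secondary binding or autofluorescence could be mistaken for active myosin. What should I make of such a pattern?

Indirect immunofluorescence of this kind is best suited to thin, adherent cultured cells. It relies on fixation retaining the antigen, detergent giving access to it, and the specimen having little endogenous immunoglobulin, antibody-binding activity or fluorescence. Ensheathing cells on laminin meet those conditions well. Their actomyosin is preserved by paraformaldehyde, and prompt fixation generally retains light chain phosphorylation.

Nonspecific secondary binding would be a greater concern in rat tissue, where anti-mouse antibodies can recognize rat IgG and macrophages carry Fc receptors. Washed cultures contain essentially no rat IgG, p75 helps distinguish the cells of interest from contaminants, and goat serum with secondaries at 1:1000 should leave little background. Autofluorescence after brief paraformaldehyde fixation is usually faint and diffuse, or granular in lysosomes. To explain this result, either source would have to be both bright and organized into fibres, which is unlikely. Bleed-through or cross-reaction from the p75 stain would reproduce the whole-cell outline, which the myosin channel does not show. A coverslip lacking the mouse primary, imaged at the same settings, would measure these backgrounds together.

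The concentration at one end needs slightly more care, because a thick or ruffled region can look brighter simply by containing more cytoplasm. Confocal sectioning limits this effect, and thickness cannot create fibres. Enrichment that persists in single optical sections, without a matching rise in p75, is unlikely to be merely geometric.

The pattern is best read as real phosphorylated myosin light chain, marking activated myosin II in actin bundles and enriched at one pole of p75-positive cells. The colleague's alternatives are unlikely to account for it. The stain reports activating phosphorylation rather than force, and calling that pole the front or rear requires morphological evidence or imaging before fixation.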